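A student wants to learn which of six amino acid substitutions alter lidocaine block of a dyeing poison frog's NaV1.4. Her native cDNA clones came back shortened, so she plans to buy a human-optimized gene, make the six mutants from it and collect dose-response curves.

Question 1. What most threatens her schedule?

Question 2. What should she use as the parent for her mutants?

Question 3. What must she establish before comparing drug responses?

Answer 1. The shortened clones suggest rearrangement in E. coli. Ordinary optimization may leave this uncured, jeopardizing every mutant.

Answer 2. She should synthesize the same protein's gene with maximally different DNA. That means choosing each codon's most distant synonym, removing new repeats and promoter-like motifs, and switching off the supplier's optimization.

Answer 3. The parent and mutants must stay intact through regrowth, and every transfection preparation needs digestion and full sequencing. Evidence for this recoding is limited, and an unnoticed deletion could be mistaken for a mutation that abolishes current.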